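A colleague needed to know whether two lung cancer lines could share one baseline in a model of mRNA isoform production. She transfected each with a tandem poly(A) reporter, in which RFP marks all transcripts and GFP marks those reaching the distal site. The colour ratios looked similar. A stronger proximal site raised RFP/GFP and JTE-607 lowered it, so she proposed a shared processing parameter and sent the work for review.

The shared parameter is not yet justified. Her controls establish that the reporter detects site strength and inhibition within a line. A transient reporter can pass both tests and still make lines with different endogenous processing look alike. The model might then attribute a processing difference to something else, such as RNA decay.

She should repeat the comparison with the reporter in the genome. This means placing it under doxycycline control between piggyBac repeats, supplying rtTA, a selection marker and transposase, and raising three independent pools per line. A version missing the proximal site needs matching pools. After roughly two weeks of selection, with free plasmid gone, she should induce for two days, take median log2(RFP/GFP) in red cells, and subtract each line's control value. Simply transfecting less DNA is not an established substitute, since the cause of the masking is unknown.

Integration can restore the endogenous difference, although support for this is still narrow. Before merging the baselines, she should also compare the lines' own transcripts by 3′-end sequencing, including intronic sites.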